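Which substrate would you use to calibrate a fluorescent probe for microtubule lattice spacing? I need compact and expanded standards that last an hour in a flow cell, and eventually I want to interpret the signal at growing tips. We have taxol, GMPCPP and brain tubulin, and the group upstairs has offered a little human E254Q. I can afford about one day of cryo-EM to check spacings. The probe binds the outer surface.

I'd use brain tubulin to grow GDP segments from GMPCPP seeds, then cap them with GMPCPP tubulin. Each filament then carries both an expanded standard (roughly 83.5 Å per dimer) and a compact one (roughly 81.5 Å).

Grow with about 15 µM tubulin and 1 mM GTP at 35 °C, exchange quickly into 3 to 5 µM tubulin with 0.5 mM GMPCPP for five minutes, then wash with warm buffer. Label the segments differently, use scavengers and keep illumination low. Many should last the hour.

- Don't use pure E254Q as your expanded standard or tip mimic. It retains GTP but probably expands only half as much as the native cap, whose spacing remains uncertain. For tip validation, try to get E254N too and mix about 20% Q with 80% N, which suppresses each mutant's abnormalities. Tune the ratio for straight growth at wild-type speed, using matching recombinant tubulin since brain tubulin's isotype composition differs.
- Use taxol only as a cross-check. It can expand GDP lattice, helping separate spacing from nucleotide sensing, but the result depends on preparation.
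- If capped filaments don't last, try about 25% glycerol with both standards.

Spend the cryo-EM day on GDP and GMPCPP lattices with and without probe, since binding can itself shift spacing. Add the mutant mixture if you have it and time allows.

Titrate the probe and use the lowest workable concentration. At tips, normalise to tubulin intensity and compare with an EB comet, because taper, curvature and nucleotide state can also change the signal.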